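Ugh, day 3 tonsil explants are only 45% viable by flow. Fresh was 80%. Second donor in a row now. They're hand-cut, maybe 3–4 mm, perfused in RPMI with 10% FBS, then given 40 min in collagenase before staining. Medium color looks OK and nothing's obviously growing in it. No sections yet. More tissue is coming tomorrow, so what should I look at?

My best bet is that the pieces are too big and their centers are short of oxygen. It only penetrates a few hundred microns into dense tissue, even with medium flowing past. Tomorrow, cut to about 1 mm thick with a fresh blade, discard cauterized or crushed areas, and get them into culture promptly.

Check the mounting too. Between collagen sponges, lymphocytes can wash out and viability suffers, so count cells in the spent medium. If you use sponges or find many cells, try embedding four pieces in 300 µL of 0.5% agarose at 40 °C, letting it set and perfusing without sponges.

Next I'd suspect the digest, since cultured cells are more fragile than fresh ones. Tonsil lymphocytes come out readily when pressed gently through a 70 µm strainer, so skip collagenase unless you need stromal or myeloid cells. Last is poor perfusion, so check for bubbles and measure the actual outflow.

To separate these, perfuse small and usual-sized pieces, plus usual-sized ones in agarose, and keep some small ones on gelatin sponge or an insert at the air-liquid interface. On days 1 and 3, compare mechanical release with collagenase, counting live cells per mg as well as viability. If small pieces win, it's size. If agarose wins, it's the mounting. If mechanical release wins, it's the digest. If only the static pieces do well, look at the circuit and use static culture meanwhile.

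Fix a large piece for H&E too, today if you have one left, because a dead core with a healthy rim would largely settle it. Some decline is normal in unstimulated tonsil, so 60–70% on day 3 would be a good result.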